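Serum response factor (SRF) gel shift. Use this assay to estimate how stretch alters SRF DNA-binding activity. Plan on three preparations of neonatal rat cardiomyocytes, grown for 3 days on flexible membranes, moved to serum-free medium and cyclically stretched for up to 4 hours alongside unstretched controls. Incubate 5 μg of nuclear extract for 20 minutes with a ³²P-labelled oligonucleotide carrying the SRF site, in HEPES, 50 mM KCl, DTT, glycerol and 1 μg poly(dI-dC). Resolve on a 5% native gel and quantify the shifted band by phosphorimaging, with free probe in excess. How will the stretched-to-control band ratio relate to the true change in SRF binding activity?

I start with what the band counts, which is labelled probe held in a complex that survives the gel. With probe in excess, its free concentration is nearly the same in every reaction, so at a given affinity the amount bound is proportional to the amount of binding-competent SRF. Phosphorimaging is linear over several orders of magnitude, so a change of a few fold should not be compressed.

I wonder first about complexes being lost to poly(dI-dC) or falling apart during the run. To distort the ratio, the fraction lost would have to differ substantially between stretched and control extracts. SRF binds its CArG site tightly, these are ordinary binding conditions, and both samples experience the same competitor and gel. I would expect those losses largely to cancel.

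Then I ask whether the band is all SRF. Some CArG probes also bind YY1, and an adjacent Ets site can allow slower ternary complexes to form. An unchanging contaminant making up half the control band would turn a true threefold rise into a twofold one. However, these complexes usually resolve from the main SRF band, so that much hidden signal seems unlikely. Cold competition and an SRF supershift would establish which bands to count.

So I expect the background-subtracted, stretched-to-control ratio to track the true change in SRF DNA-binding activity approximately one for one. A doubling of activity per 5 μg of nuclear protein should give about twice the band signal of the time-matched control, with no substantial built-in bias in either direction. That figure describes binding activity in the extract, and SRF-driven transcription could change by a different amount because it also depends on cofactors.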